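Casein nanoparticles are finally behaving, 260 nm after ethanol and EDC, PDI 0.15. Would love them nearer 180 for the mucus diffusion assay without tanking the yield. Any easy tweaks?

I'd first halve the casein concentration, keeping the final ethanol fraction and the EDC to protein ratio the same. That usually gives smaller particles at little cost in percentage yield, and you can double the volume to compensate.

Next, try raising the starting pH by about half a unit, or cutting any salt or calcium, since more charge repulsion limits growth. Go gently, because too much leaves casein in solution, and EDC works less well above about pH 7.5. Four small batches covering two concentrations and two pH values should show you the direction in one run.

Measure an aliquot before EDC too, using the right viscosity for the ethanol mixture. If it's already near 180 nm, the growth comes later, so use a third less EDC or shorten the reaction. Check yield by assaying the supernatant for protein, and remember that smaller particles need a longer spin, so an apparent loss may just be incomplete pelleting.

If you stall around 200 nm, a few minutes at 2,000 to 3,000 g can trim the largest particles, though it costs some material. Before the mucus assay, recheck size and zeta potential in the assay buffer, because these tweaks can shift surface charge, which may affect diffusion as much as size does.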